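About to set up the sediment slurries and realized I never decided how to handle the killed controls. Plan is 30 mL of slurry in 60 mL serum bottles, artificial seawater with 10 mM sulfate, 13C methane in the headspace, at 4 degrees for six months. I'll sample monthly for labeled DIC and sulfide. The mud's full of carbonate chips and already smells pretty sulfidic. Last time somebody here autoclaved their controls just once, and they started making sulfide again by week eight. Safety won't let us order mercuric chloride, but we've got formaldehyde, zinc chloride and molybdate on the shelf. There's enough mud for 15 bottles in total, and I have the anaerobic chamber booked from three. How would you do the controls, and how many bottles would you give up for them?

I'd give up three bottles and autoclave them on three consecutive days. Last time, spores probably survived the single cycle. That leaves twelve live bottles, three of which I'd run without methane to measure background sulfide production.

- At three, fill all 15 from one well-stirred slurry, sharing the chips evenly. Stopper and crimp them, and start the live bottles as planned, keeping them cold.
- Autoclave the controls today at 121 °C for 60 minutes on a liquid cycle, in secondary containment and following your local rules for sealed bottles. Let them cool fully before handling.
- Repeat tomorrow and the next day, leaving them at room temperature in between so spores can germinate.
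- After the last cooling, flush with your usual anoxic gas and add the labeled methane through a sterile filter to the same pressure as the live bottles. You won't need the chamber for this.
- Equilibrate overnight at 4 °C, then take their own time zero for DIC concentration, isotopes, sulfide, sulfate and pH, since heating shifts the chemistry.

If you can't manage three days, use formaldehyde at 2% final, about 1.7 mL of 37% stock per bottle, added by syringe in a fume hood. Check your sulfide standards in that matrix, because it can interfere, and warn whoever runs the isotopes. Skip zinc chloride, which precipitates sulfide and disturbs the carbonate chemistry, and molybdate, which only inhibits and also reacts with sulfide.

With mud this sulfidic, small sulfide increases will be hard to see, so rely mainly on the label. Calculate excess 13C from both DIC concentration and isotope ratio, since dissolving chips add unlabeled carbon. Keep monthly draws to about 1 mL, and sample the controls first with fresh sterile needles to avoid reinoculating them. If one shows a steady rise in label or sulfide, exclude those points, add formaldehyde and take a new baseline.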